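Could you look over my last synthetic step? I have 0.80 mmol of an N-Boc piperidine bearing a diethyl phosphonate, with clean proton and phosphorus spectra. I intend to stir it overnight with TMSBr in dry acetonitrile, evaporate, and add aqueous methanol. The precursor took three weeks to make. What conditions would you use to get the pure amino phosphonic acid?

Put 3-mercaptopropyl silica and triethylamine in the flask before the TMSBr. Your esters will release 1.6 mmol of ethyl bromide, which can alkylate the freed piperidine at room temperature. A base-free mixture may not be acidic enough to protect the nitrogen. The thiol provides a trap, presumably assisted by the base.

For the whole batch, slurry the substrate under nitrogen in dry acetonitrile with 2.8 mmol of thiol (2.3 g of dry silica at 1.2 mmol/g) and 2.8 mmol of triethylamine. Add 6.4 mmol of TMSBr dropwise at 0 °C, then stir at room temperature until LC-MS of quenched aliquots shows full deprotection. Filter, rinse with acetonitrile, evaporate, and stir for an hour in aqueous methanol. Include an aqueous methanol wash of the silica, then desalt by ion exchange.

Afterwards, look for N-ethyl product, which is 28 mass units heavier and has methylene protons near 3.2 ppm. These amounts are starting points with narrow precedent, so rehearse on a tenth of your material.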